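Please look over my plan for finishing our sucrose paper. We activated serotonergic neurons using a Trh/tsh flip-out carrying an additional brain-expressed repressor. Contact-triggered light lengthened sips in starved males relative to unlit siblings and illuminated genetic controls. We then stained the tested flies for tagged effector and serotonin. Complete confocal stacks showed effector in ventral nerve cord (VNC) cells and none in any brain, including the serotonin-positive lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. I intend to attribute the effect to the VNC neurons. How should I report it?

Go ahead with that attribution. Trouble arises when a Trh/tsh flip-out retains SEL and PLP brain cells, since the SEL cells lie where sugar-responsive neurons do and could influence sipping. Longer sips then have to be assigned to all three groups together. Your staining located both clusters in the very flies you tested and found no effector there or elsewhere in the brain, while the cord signal shows that detection worked.

Summarize sip duration for each fly and compare the activated group with each control. If the values are roughly normal, report Cohen's d, the mean difference over the pooled standard deviation. If they are not, report Cliff's delta, P(test > control) − P(test < control). Give confidence intervals, and analyze inter-sip intervals separately.

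Put the brain and cord images beside the behavioral plot, with the full genotype and light settings in the legend. Mention that stimulation began on food contact, which limits effects on walking to the food. You can then write, "Activating serotonergic VNC neurons lengthened sucrose sips in starved males."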